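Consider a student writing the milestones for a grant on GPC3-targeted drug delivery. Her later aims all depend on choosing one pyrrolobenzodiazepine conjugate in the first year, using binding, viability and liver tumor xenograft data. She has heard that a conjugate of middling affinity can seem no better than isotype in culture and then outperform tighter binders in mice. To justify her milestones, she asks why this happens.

The reversal is real at low doses. In culture, the likely cause is that untargeted killing begins before a loosely bound antibody delivers much drug. In mice, tight binders remain near vessels and leave the blood earlier, more plausibly through capture and removal by GPC3 than through epitope, size or other clearance routes.

Her first milestone should therefore compare an internalizing, specific binder that fails on viability with the best killer and isotype. She should include about a third of a fully active dose, wait six to seven weeks, and build her later aims on the tolerable conjugate that delays regrowth longest.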